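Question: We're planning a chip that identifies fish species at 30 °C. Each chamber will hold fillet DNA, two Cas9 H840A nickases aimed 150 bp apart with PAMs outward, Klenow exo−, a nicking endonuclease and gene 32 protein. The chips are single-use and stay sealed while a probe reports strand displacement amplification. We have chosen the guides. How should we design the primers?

Best answer: Amplicon carryover troubles most isothermal assays, but sealed disposable chambers largely deal with it. What I'd examine is that each primer must bind a copy whose far end lies under a bound protein. Polymerases can halt at such proteins, so a binding site that exists in the genome may never appear in the copy.

At 37 °C, Klenow apparently stops at the opposite Cas9. The returning primer then pairs only through its 3′ overhang, the bases between the Cas9 sites, and gene 32 protein loosens even that. I suspect the same at 30 °C, in which case primers matching little more than the flap would leave correctly labelled fish unidentified.

Give each primer a 5′ nicking-site tail and about 16 flap-binding bases, without fussing over their Tm. Then extend into the flanking duplex until that extension, calculated separately, exceeds 50 °C. This cutoff is empirical and belongs to reactions near 37 °C, so treat it as a starting point. Try overhangs of roughly 10, 15, 20 and 25 bases on the chip, each with a no-Cas9 control that should give no specific signal.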